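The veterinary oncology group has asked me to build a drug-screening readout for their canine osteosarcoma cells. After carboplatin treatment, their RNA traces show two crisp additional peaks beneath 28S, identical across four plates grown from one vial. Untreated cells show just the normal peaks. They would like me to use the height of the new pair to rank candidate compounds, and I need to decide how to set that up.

Before building anything around those peaks, I'll test these very cultures for Mycoplasma by PCR. Chemotherapy usually smears rRNA in clean cells, and infection can sharpen the response into bands. Four plates from one vial would share contamination, even with normal untreated traces. If positive, I'll repeat in verified clean cells, where a change to smearing would implicate infection. I don't know whether dog cells behave this way, and apoptosis can also give bands, so that comparison matters. Scoring only those two peaks could miss a real, diffuse response.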